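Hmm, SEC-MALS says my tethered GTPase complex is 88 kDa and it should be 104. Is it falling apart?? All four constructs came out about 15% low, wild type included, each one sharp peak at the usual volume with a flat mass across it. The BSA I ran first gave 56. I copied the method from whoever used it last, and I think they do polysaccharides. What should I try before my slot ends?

No, your complex looks intact. BSA should be 66.4 kDa, so it is low by the same factor, and scaling your 88 by 66.4/56 gives 104. Dissociation would usually give a later or tailing peak with a sloping mass. This is a shared settings or calibration error, and you can reprocess the runs you already have.

I'd check these in order, using the BSA run:

- Compare the light scattering and RI calibration constants with the instrument's current values, because a copied method can carry old ones. Check that the solvent is set to water or aqueous buffer too.
- Set dn/dc to 0.185 mL/g. A polysaccharide method probably uses about 0.15, but that would make your masses too high, so it can't explain this alone. If correcting it pushes BSA down to about 45, the remaining error is simply bigger than it first looked.
- Check whether concentration comes from RI or UV. If it's UV, enter each protein's own extinction coefficient and the right path length. If UV gives the right mass and RI doesn't, suspect the RI calibration. If both are equally low, suspect the light scattering calibration.
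- Redo detector normalization, alignment and band broadening on the BSA monomer, with clean baselines and the dimer excluded.

Once BSA reads within about 5% of 66.4, apply those settings to all four constructs.

Spend any remaining instrument time on one more BSA injection, around 100 µL at 2 mg/mL in the same buffer and at the same flow rate. If it matches the first under identical processing, the error was stable across your session. Your own samples shouldn't need repeating.

If BSA still reads low, ask the facility to check the flow cell and recalibrate. Meanwhile, you can report masses normalized to BSA, as long as you say so. Before leaving, copy the raw files and save the corrected method under your own name.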